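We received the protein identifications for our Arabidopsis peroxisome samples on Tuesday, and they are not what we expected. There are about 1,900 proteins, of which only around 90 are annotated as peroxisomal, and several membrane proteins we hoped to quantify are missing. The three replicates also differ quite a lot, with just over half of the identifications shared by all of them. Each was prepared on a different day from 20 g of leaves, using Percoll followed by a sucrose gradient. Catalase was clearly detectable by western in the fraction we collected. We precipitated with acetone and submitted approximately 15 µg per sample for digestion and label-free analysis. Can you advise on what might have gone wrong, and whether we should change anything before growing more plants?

Most likely you have peroxisomes in a heavy, variable background of chloroplasts and mitochondria. Catalase shows presence rather than enrichment, but protein counts also mislead, because trace contaminants get identified too.

Before growing more, calculate each organelle's share of the summed intensity per replicate. If peroxisomal proteins dominate and correlate well, the poor overlap is mostly sampling near the detection limit, and reanalysis with match between runs may suffice. Otherwise, pilot these changes:

- For purity, blot every gradient fraction and the crude extract for catalase, RbcL, LHCII and VDAC, then collect more narrowly. Harvest at the end of the night to reduce starch, homogenise gently and keep everything cold.
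- Membrane proteins are scarce and redissolve poorly after acetone, so use 5% SDS with S-Trap or SP3 digestion. If necessary, enrich membranes with 0.1 M sodium carbonate for 30 minutes on ice and pellet at 100,000 g. A PEX14 blot will track losses.
- For consistency, match plant age, digest four replicates together and request data-independent acquisition. Include crude extract so that enrichment identifies true residents.

Your 15 µg is ample. If the membrane proteins remain undetected, ask for targeted PRM.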